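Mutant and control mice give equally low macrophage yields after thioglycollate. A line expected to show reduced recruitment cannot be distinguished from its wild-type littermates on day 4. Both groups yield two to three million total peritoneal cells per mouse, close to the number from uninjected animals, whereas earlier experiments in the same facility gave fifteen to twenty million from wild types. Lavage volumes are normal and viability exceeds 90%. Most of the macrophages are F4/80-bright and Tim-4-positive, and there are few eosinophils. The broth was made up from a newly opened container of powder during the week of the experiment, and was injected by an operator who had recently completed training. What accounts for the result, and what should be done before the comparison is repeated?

The thioglycollate failed to elicit inflammation, so the genotype has not yet been tested. Baseline counts, F4/80-bright Tim-4-positive macrophages and few eosinophils describe a resting cavity.

The broth is the likeliest cause, since every mouse was affected. It gains potency over weeks to months as glycation products form, and this batch was only days old. Also check that the new powder is Brewer thioglycollate, as other formulations can be much weaker, and that it was made at 3 to 4% and autoclaved. Age replacement broth in the dark at room temperature for at least a month, discarding any that turns cloudy.

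Misinjection comes second. It usually causes scattered failures, but consistently shallow injections could put every dose under the skin. Have the operator inject dye into a fresh carcass and open it to check.

To separate the two, borrow a proven aged batch and give 1 ml to three wild types per group: old broth with the experienced operator, old broth with the new operator, and new broth with the experienced operator. Repeat the comparison once day 4 yields return to around fifteen million, with mostly Tim-4-negative macrophages, and reserve enough of that batch for the whole study.

If no aged broth is available and time is short, zymosan at 0.1 to 0.5 mg tests monocyte recruitment within 24 hours.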